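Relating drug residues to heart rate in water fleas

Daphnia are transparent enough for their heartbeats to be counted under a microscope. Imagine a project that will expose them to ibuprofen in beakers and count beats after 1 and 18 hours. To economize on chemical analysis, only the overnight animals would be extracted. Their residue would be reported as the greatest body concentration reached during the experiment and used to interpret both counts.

A final residue need not be the greatest one. When 6–7-day-old AB zebrafish larvae sit in 5 mM sodium valproate, their bodies reach a few percent of the bath concentration in an hour, yet hold only about a third of that at 18 hours. Laboratories disagree on this pattern, and it does not establish what ibuprofen does in Daphnia. A similar decline, however, would pair the early heartbeat with too low a residue and exaggerate the drug's potency.

Check by measuring residue and heart rate at both times. Collect three pools per duration, matched for age at harvest and large enough to quantify. Wash them identically, and use liquid chromatography–tandem mass spectrometry with standards prepared in Daphnia extract. Animals dipped and washed at once reveal surface contamination. If that is substantial, improve the wash and repeat. Also repeat, with a corrected bath, if pH or drug concentration drifts or the animals sicken.

Then interpret each heart rate against the residue measured at that same time.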